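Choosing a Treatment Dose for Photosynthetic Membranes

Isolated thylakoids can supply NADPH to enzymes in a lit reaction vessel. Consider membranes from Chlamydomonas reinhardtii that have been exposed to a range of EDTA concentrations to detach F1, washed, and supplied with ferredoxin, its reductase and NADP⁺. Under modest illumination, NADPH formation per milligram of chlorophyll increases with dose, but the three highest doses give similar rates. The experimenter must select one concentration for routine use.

Select the lowest concentration that reproducibly reaches the plateau.

The source of the membranes determines whether this ordinary rule is safe. Cyanobacteria collect light with phycobilisomes, surface antennae that EDTA detaches together with F1. In weak light, their dose curves flatten prematurely, so antennae must be restored before rates are compared. Chlamydomonas is a green alga and has no phycobilisomes. Its light-harvesting complexes stay within the membrane, and its curve can be read directly.

Subtract the dark A340 slope from each illuminated slope, convert to NADPH using 6.22 mM⁻¹ cm⁻¹, and divide by the chlorophyll concentration. Plot replicate rates against dose, and find the first dose beyond which any increase lies within the scatter. In this example, that is the lowest of the top three.

Confirm the choice against untreated membranes given a chemical uncoupler such as FCCP. Similar rates indicate that uncoupling is essentially complete, while a large shortfall calls for checking residual F1 and handling damage. No reconstitution step is required.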